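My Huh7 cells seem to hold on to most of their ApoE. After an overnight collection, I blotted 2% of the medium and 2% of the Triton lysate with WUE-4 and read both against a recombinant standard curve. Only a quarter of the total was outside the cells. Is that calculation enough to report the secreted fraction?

Your fraction may be too low. Secreted ApoE can be more sialylated than cellular ApoE, and WUE-4 under-reads sialylated forms despite denaturation or recombinant standards.

Split both medium and lysate. Before adding SDS, incubate one half with broad-specificity neuraminidase and the other with buffer for an hour at 37°C. Blot them together in the linear range, confirming that further digestion adds no signal. Report M / (M + C), using digested medium (M) and lysate (C) signals scaled to the whole dish. No standard correction exists, so your mock lanes must show the size of the bias.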